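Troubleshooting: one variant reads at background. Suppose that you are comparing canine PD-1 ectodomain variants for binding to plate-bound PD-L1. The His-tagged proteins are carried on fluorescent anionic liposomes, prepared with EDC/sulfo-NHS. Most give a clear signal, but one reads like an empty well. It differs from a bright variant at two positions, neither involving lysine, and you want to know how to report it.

Reporting "does not bind PD-L1" could blame the substitutions for a loss introduced during conjugation. Direct coupling can wipe out a functional variant's signal even when its lysines match those of a variant that still binds. That is known from a viral receptor-binding domain on one anionic liposome formulation, so find out whether it applies to your protein.

**First, test the protein off the liposome.** Make dilution series of the uncoupled silent variant and a bright one. Apply them to PD-L1-coated and blocker-only wells, and detect the His-tag. If only the bright variant binds, assess the other's folding and aggregation and repeat with a new preparation before accepting the loss. If both bind, suspect conjugation.

**Next, try a common attachment site.** Do this if both bind, or if you cannot run the ELISA.

1. Remake the entire panel with an identical C-terminal Avi-tag.
2. Incubate 30 nmol protein, at 100 µM in PBS, for two hours at 30 °C with 7.5 µg BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate.
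3. Take out leftover biotin with three buffer exchanges.
4. Look for an SDS-PAGE shift, adding threefold excess neutravidin only after the sample has been heated and cooled.
5. Load aliquots of one neutravidin-liposome batch equally. Choose the level by titrating around 4 nM protein at 1 µM total lipid.
6. Repeat the assay with blocker-only wells for every variant.

**If new constructs are impossible,** try two to five equivalents of NHS-biotin for two hours at 22 °C, adjusting for your variants. Expect far less signal than an Avi-tag gives, and avoid heavy labeling, as 100 equivalents can destroy binding.

Report a variant that binds uncoupled as a binder, and take its comparison with the others from the rebuilt panel.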